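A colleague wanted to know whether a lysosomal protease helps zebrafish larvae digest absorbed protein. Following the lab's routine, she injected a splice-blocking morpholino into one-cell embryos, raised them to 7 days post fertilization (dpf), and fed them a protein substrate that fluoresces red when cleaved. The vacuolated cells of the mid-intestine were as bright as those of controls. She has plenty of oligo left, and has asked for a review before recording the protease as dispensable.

Calling the protease dispensable would mistake an expired knockdown for a negative result. Oligo injected into the egg has largely worn off by day 7.

She should repeat the assay with the same oligo in the fish water. Soak larvae in 20 µM from 6 dpf, feed the substrate 24 hours later, and keep the oligo present until imaging. Give siblings a matched control oligo. If the protease is long-lived, allow about 48 hours of exposure.

She needs neither gavage nor a cell-penetrating conjugate. These particular enterocytes drink luminal fluid by pinocytosis, and although one might expect the oligo to stay in endosomes, enough reaches its RNA to give partial knockdown.

She should score only that segment. To measure the knockdown, she can soak larvae in fluorescein-tagged oligo, pool 50–100 dissected intestines, sort the positive cells, and compare them with tagged-control cells by quantitative RT-PCR. This matters because few targets have been tested this way. Any phenotype needs a second oligo and a dose response, while unchanged digestion could still reflect residual enzyme.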